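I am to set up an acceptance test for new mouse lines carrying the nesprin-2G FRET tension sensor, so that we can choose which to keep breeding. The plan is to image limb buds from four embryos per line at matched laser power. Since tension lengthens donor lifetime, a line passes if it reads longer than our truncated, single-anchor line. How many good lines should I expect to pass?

The pass mark is set by a different protein, assumed to be neutral. If a reference moves the readout in the same direction as the thing being tested, the gap closes however well that thing works. I know this from toxicity assays, where a "harmless" tag can kill fragile cells, probably from the burden of expression, and a toxic protein then looks unremarkable beside it.

My counterpart to the tag is the truncated line. Any extra lifetime caused by truncation raises the bar, and I would discard good mice.

For most tension sensors the rule would work, because the control reads shorter. For nesprin-2G in mouse limb buds the order is reversed, even though the sensor responds to relaxation. The evidence is thin and offers no correction that I could borrow, but quite possibly none would pass.

I'll still compare means, add donor-only as the zero-FRET reference, and check the truncated protein's localisation and regional consistency. I'll estimate the fast decay across each field and exclude it as probable autofluorescence. But the pass criterion will be that a line's own sensor reads shorter under Rho-kinase inhibition than under vehicle, with embryos as replicates.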